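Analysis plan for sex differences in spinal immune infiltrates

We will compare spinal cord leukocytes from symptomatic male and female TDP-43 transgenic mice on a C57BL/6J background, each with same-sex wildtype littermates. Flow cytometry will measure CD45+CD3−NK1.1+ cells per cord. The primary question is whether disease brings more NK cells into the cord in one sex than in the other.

We will first backgate all four groups onto CD45, CX3CR1 and F4/80, because this definition does not exclude myeloid cells. In symptomatic SOD1-G93A cord, NK1.1 staining of microglia and other myeloid cells exceeds wildtype frequencies with at least one panel. Agreement between laboratories is incomplete, and our model needs its own check. Any CD45-intermediate CX3CR1+ or CD45-high F4/80+ events will be removed. CD11b, which mature NK cells share, will not alone justify removal. We will test the sex-by-genotype interaction on the remaining CD49b-positive cells.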